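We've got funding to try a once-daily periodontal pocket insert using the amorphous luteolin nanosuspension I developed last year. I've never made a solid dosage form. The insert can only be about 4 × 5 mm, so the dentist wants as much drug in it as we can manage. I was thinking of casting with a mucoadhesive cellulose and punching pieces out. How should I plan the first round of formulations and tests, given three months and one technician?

Casting and punching is a sensible route, but choose the loading by how much luteolin comes out in 24 hours. Crowded amorphous particles can aggregate, or dissolve faster than drug escapes a persistent gel and precipitate inside it, so the fullest insert may deliver fewer micrograms. At 0.3 to 0.4 mm thick, yours will weigh roughly 8 to 10 mg and hold about 2.5 mg at 30% loading.

Spend the first two weeks casting blanks, timing their disintegration and checking your assay. Start with HPMC K4M and E5 at 1:1, about 4% total in water, with glycerol at 15% of polymer weight. Adding K4M slows erosion, but don't count on HPMC to prevent precipitation at high loading. Cast a faster disintegrating matrix too, such as hydroxypropyl starch, checking that it lasts long enough in a pocket. Hydroxypropylcellulose is a good alternative if films are brittle, while replacing some HPMC with sodium carboxymethylcellulose improves adhesion but increases swelling. Have the dentist try blanks in a model early.

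In weeks three to six, make 10, 20, 30 and 40% luteolin by dry weight in HPMC, and 10 and 40% in starch, counting your stabiliser among the solids. Check the suspension's concentration first, because a dilute one may need concentrating or casting in layers. Stir it into fully hydrated polymer, degas, cast in level moulds and dry at 30 to 40 °C away from light. Include a crystalline luteolin film as a control.

Measure weight, thickness and content on ten pieces, particle size after redispersion, and X-ray diffraction both dry and after wetting. Run 24-hour release in triplicate at 37 °C, using pH 6.8 buffer with enough surfactant for sink conditions, and assay the remnant. Compare micrograms as well as percentages. Separate out nanoparticles before assay, checking for filter losses. Retest the best two in a few hundred microlitres, replaced regularly, since a pocket holds very little fluid.

Use weeks seven to nine to adjust erosion so that the insert is gone before the next dose, and check adhesion on pig gingiva. Keep the remainder for two repeat batches and a month's stability in foil with desiccant. If release plateaus as loading rises, take the lowest loading on the plateau and try 10 to 20% mannitol to open the matrix. If the released mass falls, move to a faster disintegrating matrix before adjusting plasticiser or additives.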